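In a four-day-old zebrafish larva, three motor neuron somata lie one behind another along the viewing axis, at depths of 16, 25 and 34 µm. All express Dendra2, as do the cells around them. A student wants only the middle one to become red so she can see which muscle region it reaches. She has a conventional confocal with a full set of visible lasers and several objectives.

Why not aim 405 nm light at the middle soma? The beam crosses the other two and converts them as well.

What should she do instead? She should use primed conversion, rapidly scanning inside that soma through an NA 1.30 lens with 473 nm (2–4 µW) and 635 nm (1–2 mW) simultaneously. Conversion then needs both colors and concentrates at the focus.

Does she need beam-separating optics? No, these settings alone restrict conversion to roughly 4–8 µm axially. Because that figure comes from gels, she should check both neighbors in a side view.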